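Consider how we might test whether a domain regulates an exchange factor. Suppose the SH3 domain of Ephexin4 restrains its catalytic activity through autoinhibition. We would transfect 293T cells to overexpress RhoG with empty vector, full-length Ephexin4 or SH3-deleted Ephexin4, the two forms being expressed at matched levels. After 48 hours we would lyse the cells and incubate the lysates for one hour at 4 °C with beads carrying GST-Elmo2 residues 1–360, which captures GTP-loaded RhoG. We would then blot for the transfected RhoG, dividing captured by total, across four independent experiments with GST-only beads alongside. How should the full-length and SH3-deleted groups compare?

Let's start with what the beads report. The Elmo2 fragment binds GTP-loaded RhoG, so captured divided by total tracks the active fraction. Empty vector gives us the baseline from the cell's own regulators. If SH3 restrains Ephexin4, removing it while keeping the catalytic DH-PH region should give more exchange per molecule, and matched expression lets us read the difference that way.

We might worry that overexpressing RhoG creates a difference that its endogenous counterpart would not show. Extra RhoG can outstrip RhoGDI and the GAPs, changing the baseline and the size of the response. But both groups get the same substrate, and the restraint we are proposing belongs to Ephexin4 itself. To manufacture the difference, excess RhoG would have to favour the deletion for some separate reason, and we have nothing pointing to that. More plausibly, high basal loading would compress the gap. That limits how far we extrapolate the fold change, but should leave its direction intact.

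We should also ask whether the hour with the beads changes the loading, particularly since Elmo proteins can interact with Ephexin4 and might relieve its inhibition. To erase the difference, that would need to drive substantial fresh GTP loading after lysis. At 4 °C, with the enzyme and cellular GTP heavily diluted in ordinary magnesium-containing buffer, exchange should be slow. Bound effector also tends to protect RhoG-GTP from hydrolysis, so we should largely preserve what the cells made.

So we expect a higher captured-to-total RhoG ratio with SH3-deleted Ephexin4 than with full-length Ephexin4. Full-length will probably sit somewhat above empty vector, because autoinhibition is rarely complete, and GST-only beads should capture almost nothing. That ordering would support SH3-dependent restraint of Ephexin4, without telling us whether the inhibitory contact lies within one molecule or between two.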